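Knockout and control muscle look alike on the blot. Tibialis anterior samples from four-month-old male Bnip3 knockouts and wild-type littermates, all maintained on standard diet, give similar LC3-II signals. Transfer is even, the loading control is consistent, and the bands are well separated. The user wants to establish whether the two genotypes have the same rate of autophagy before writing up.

First establish that blocking clearance raises LC3-II in your fed wild types. Until it does, matching bands cannot demonstrate matching flux. Administer intraperitoneal colchicine at 0.4 mg/kg, or vehicle, twice, 24 hours apart, and collect muscle a day after the second injection. Accumulation is the usual outcome, but it is not reproduced in every laboratory, so your colony needs its own check.

If the signal clearly increases, run both genotypes fed. Take treated minus vehicle means as flux, and test the interaction between genotype and drug.

If it does not, record basal flux as unresolved. Leave the dose alone, as 0.6 mg/kg can cause deaths. Add vehicle and colchicine arms of both genotypes that are fasted during treatment, which stimulates autophagy while removal is restricted. These arms are also appropriate whenever induced flux is the aim, and they establish differences only in that state. Obtain explicit approval, supply water, monitor closely and pilot the shortest effective fast, because mice can lose roughly a fifth of their weight in 48 hours.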